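A blood spot that yields abundant human DNA and no malaria DNA is easily read as uninfected. Yet after overnight extraction in hot guanidine thiocyanate, scarce parasite DNA can disappear even as human DNA recovery improves. The loss is unexplained, and limiting treatment to an hour or two avoids it.

Lung organoids can mislead similarly. Withdrawing growth signals while adding a differentiation drug gives strong markers of gas-exchanging cells, but the organoids can become unhealthy and hard to separate intact, also for unknown reasons. In both cases, forceful treatment improves a visible sign while the usable product suffers.

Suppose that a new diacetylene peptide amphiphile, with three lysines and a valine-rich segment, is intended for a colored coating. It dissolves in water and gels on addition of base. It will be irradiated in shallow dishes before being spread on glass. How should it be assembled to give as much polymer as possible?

Base removes the lysines' charge and so forces assembly, much as longer extraction or signal withdrawal forces the other processes. The gel is the visible sign, and polymer is the usable product. Selecting the firmest gel could therefore give a faint coating and cause a good molecule to be rejected.

There is a closer reason for suspicion. Suppressing charge lowers polymerization in a glutamate-bearing amphiphile, which reacts best as a free-flowing liquid at pH 7. The probable explanation is that reaction depends on a packing geometry that gelation does not guarantee. A cationic peptide loses charge in the opposite pH direction, however, and its optimum must be measured.

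Begin with an ungelled, salt-free sample at about 5 mM and pH 7. Add samples at pH 5, pH 9 and the gelling pH. Irradiate them identically, take spectra from 30 seconds to one hour, and refine around the highest integrated absorbance between 400 and 700 nm, even if that sample pours.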